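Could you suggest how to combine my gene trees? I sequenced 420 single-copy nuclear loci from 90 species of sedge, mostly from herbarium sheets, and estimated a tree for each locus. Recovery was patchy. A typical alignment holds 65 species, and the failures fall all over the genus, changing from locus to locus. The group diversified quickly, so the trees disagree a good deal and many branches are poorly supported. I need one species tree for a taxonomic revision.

Use hybrid weighted ASTRAL. Its lead over ASTRAL-III can reverse when scattered absences reach about 80% of species per gene, which would call for Asteroid and unweighted ASTER alongside ASTRAL-III. Loci confined to particular clades would instead favor support-weighted ASTRID. With 65 of 90 species present, you lack only 28%, spread across the genus, comfortably within the 20–60% range where weighting helps. Keep the weak branches, compute aBayes supports, rescale each value s to (3s − 1)/2, and run the weighted analysis on all 420 trees.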